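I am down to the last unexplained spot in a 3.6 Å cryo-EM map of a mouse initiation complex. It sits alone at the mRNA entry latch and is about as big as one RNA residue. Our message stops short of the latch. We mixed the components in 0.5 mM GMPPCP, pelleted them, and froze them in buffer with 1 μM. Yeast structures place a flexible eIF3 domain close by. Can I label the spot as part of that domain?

Model it as GMPPCP first. The latch was vacant while the analog was at 0.5 mM, and a 500-fold drop on paper need not clear it. Just 2% carryover would leave about 11 μM. A domain should also look far larger. Check for a stacked base and basic residues or magnesium around the phosphates, then cross-validate against other additives using the half-maps. If GMPPCP fits, say that it probably came from assembly, state that concentration, and infer no function. The precedent is tentative, so seek confirmation from grids prepared without GMPPCP.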